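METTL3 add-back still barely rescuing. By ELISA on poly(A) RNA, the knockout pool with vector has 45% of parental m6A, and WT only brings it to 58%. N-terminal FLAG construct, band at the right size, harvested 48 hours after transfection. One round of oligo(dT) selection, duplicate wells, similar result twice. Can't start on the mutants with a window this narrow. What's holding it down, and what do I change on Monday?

My best bet is that too few cells are expressing it, for too short a time. A good band can come from a minority, and complete rescue in a quarter of the cells would give almost exactly your 58%.

Next is a compressed assay window. One oligo(dT) round leaves rRNA, whose m6A doesn't depend on METTL3, while unedited or in-frame cells in the pool raise the floor further. Third, METTL14 is destabilized without METTL3 and may be slow to recover. N-terminal FLAG is generally tolerated.

On Monday, transfect again, stain for FLAG at 48 hours to count positive cells and confirm nuclear localization, and blot for METTL3 and METTL14 beside parental and vector. If positives are scarce, sort on cotransfected GFP for a quick test. Start lentiviral WT, vector and catalytically dead D395A lines now too, selecting and harvesting after 7 to 10 days.

Use two oligo(dT) rounds, check rRNA removal on a Bioanalyzer, and run triplicate wells with equal input within the standard curve. Repurifying leftover RNA is a quick way to test the carryover.

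If most cells express METTL3 and rescue stays weak, sequence the plasmid and check the controls by LC-MS. Substantial residual METTL3 would push me toward a degron line, since true nulls often get outgrown.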